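How much does passing one test prove? I have been reading about Pseudomonas evolved on milk protein. Colonies that clear milk agar get counted as cooperators, but clearing mainly shows one secreted enzyme, and growth needs a second. Some mutants make normal halos while living off their neighbours' supply of the other.

Similarly, ethidium uptake is taken to mean that the P2X7 receptor has opened its large pore. Yet some cells admit this small dye, by an unknown route, while excluding a bigger one. Both tests ask less than the real function does, so both pass failures.

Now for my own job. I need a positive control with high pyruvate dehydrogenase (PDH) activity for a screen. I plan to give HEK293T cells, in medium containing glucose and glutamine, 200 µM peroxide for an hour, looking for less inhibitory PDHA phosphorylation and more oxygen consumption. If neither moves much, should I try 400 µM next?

I would be tuning the treatment to signs of activity, and a sign can improve while another requirement fails. Dephosphorylation is my halo, covering one component of several. Oxygen consumption is my ethidium, obtainable without the function I want, since peroxide can raise it through glutamine use. The higher dose might give me a convincing positive control that is actually inhibited.

The analogies only warn of overstatement. The reversal is a fact about PDH: peroxide can reversibly oxidise three cysteines in its DLAT subunit, overriding dephosphorylation, so activity most likely falls. Laboratories differ on this, and I should check my cells.

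Before raising the dose, I will isolate mitochondria from treated and untreated cells with phosphatase inhibitors, check the buffers for reductants, and measure activity per milligram of protein. I will try the kinase inhibitor dichloroacetate alongside, and choose my control by measured activity.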